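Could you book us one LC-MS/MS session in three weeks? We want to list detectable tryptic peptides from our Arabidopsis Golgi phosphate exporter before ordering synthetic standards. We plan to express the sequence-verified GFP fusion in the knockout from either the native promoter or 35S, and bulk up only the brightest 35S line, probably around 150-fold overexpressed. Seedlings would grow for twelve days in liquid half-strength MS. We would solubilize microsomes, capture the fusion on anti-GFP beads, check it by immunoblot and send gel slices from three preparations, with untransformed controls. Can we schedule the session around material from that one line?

At roughly 150-fold overexpression, a Golgi membrane protein may accumulate in the endoplasmic reticulum, acquire abnormal partners or disturb phosphate balance. Those effects would undermine conclusions about localization or function. The output here, however, is a list of detectable tryptic peptides, which depends mainly on sequence, digestion and ionization. Mislocalized protein has the same sequence, and microsomes recover endoplasmic reticulum along with Golgi. Abundance is an advantage for a hydrophobic protein likely to yield few convenient peptides.

Using one line is similarly harmless, since the insertion site does not alter the verified coding sequence. Bright fluorescence could come partly from cleaved GFP, but the immunoblot and gel separation distinguish that from intact fusion. Untransformed controls identify background, and peptides from the tag or junction are recognizable by sequence. A peptide might be modified differently or prove too faint at native abundance, but that is a matter for the later targeted assay, which the standards are needed to develop. A native-promoter line would chiefly offer less signal at this stage.

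Excess phosphate export could stunt the seedlings. Half-strength MS supplies phosphate, however, and pooled seedlings with such high expression should need only modest biomass for affinity capture.

With the biochemistry sound, the likeliest way to waste the session is to have no material ready. Twelve days of growth leaves nine for stratification, three preparations, blotting and digestion, which is workable if transgenic seed exists. The phrase "plan to express" leaves that uncertain, and transformation, selection and seed bulking would take months.

The session should therefore be built around the single brightest 35S line, with no additional lines or localization work. The only thing to confirm when booking is that enough seed is in hand to sow this week. If it is, the slot in three weeks should be taken. If it is not, the same experiment should be booked for three weeks after the seed will be ready.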